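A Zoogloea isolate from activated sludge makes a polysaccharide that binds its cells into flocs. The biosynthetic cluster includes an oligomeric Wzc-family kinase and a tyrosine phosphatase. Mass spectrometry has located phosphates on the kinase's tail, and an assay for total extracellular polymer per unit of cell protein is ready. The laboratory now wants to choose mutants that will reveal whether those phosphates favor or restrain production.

Start with what generates the measurement. Polymer output can depend on how kinase subunits associate, and association can depend on a tail tyrosine's free hydroxyl binding the adjacent subunit.

In a simplified model, let p be the fraction of tails phosphorylated, and let h be 1 when the hydroxyl is present and 0 when it is absent. The fraction able to make contact is C = h(1 − p).

Full phosphorylation gives C = 0. Phenylalanine substitution sets p to zero, but also sets h to zero, again giving C = 0. Attributing that mutant's output to low phosphorylation can therefore reverse the inferred effect. We must vary p while holding h at 1, which dictates the procedure.

1. Lower p by changing the Walker A lysine, identified by alignment, to alanine. Keep the gene, because export may require even an inactive protein.
2. Raise p by deleting the phosphatase. Replacing a catalytic cysteine with serine is an alternative, though not necessarily an equivalent one.
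3. Combine the mutations. With no phosphate added, removal should be irrelevant, so this strain should resemble the inactive kinase if the enzymes oppose each other.
4. Subtract parental output from each single mutant's output. A positive difference for the kinase and a negative one for the phosphatase indicate inhibition. Opposite signs indicate stimulation. Two negatives could reflect cycling, protein loss or defective nucleotide binding.
5. Blot for kinase and phosphotyrosine, since abundance can change too. Verify inactivation in the phosphatase-free pair, where phosphate can accumulate enough to be seen.
6. Map residues with tail substitutions last, accepting them as unphosphorylated mimics only when they match the inactive kinase. Investigate disagreement by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, because recombinant protein may already carry phosphate.

The model rests on one organism's behavior, related structures and isolated domains, so it does not predict the direction in Zoogloea. Both enzyme mutations may also affect other kinase targets, which this design cannot distinguish from the tail.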